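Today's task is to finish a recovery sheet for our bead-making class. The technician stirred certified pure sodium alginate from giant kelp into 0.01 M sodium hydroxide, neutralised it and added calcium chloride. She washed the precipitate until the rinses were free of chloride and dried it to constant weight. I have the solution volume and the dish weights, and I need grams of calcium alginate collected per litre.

Could this solid be mostly something else? That happens with mild extracts of whole seaweed, where calcium brings down fucoidan and other material, and the fractions need sugar analysis. Here the input was certified pure alginate, so there was no fucoidan to collect, and the excess salt has been rinsed away. Weighing will do.

I'll subtract the empty dish from the final weight and divide by the solution volume in litres. I'll enter that as dry calcium alginate collected per litre and note the drying conditions beside it.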